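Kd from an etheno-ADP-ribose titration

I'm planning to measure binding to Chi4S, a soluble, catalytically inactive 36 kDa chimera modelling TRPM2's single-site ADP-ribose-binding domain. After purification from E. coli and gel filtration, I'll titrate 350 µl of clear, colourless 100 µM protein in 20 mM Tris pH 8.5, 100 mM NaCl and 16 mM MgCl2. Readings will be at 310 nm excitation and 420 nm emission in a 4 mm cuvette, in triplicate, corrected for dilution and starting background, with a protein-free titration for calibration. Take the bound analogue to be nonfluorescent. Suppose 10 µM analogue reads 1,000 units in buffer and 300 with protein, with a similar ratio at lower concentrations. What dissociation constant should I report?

Let's follow the 10 µM analogue into the cuvette. If only free molecules emit, 300 out of 1,000 units means 3 µM is free and 7 µM is bound, leaving 93 µM unoccupied protein.

Could we be losing light without binding? Explaining the drop through absorption would take an effective absorbance of about 0.5. Clear, colourless protein absorbs weakly at 310 nm and negligibly at 420 nm, so in this short cuvette we would expect a loss of roughly a few percent. Collisions also fall short: with 100 µM protein, a lifetime of roughly 20 ns and diffusion-limited encounters, we lose around 2% at most. Even a combined 10% loss would only shift the answer to about 47 µM.

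Could the analogue turn into something else? The chimera is inactive, and after purification we have no particular reason to expect appreciable hydrolysis during a titration. Magnesium complexation occurs in both cuvettes and is simply part of our binding conditions.

So we calculate Kd = 3 × 93 / 7, and report about 40 µM for etheno-ADP-ribose in this buffer, assuming one competent site per protein. The similar ratio at lower concentrations is what we expect with protein in excess.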